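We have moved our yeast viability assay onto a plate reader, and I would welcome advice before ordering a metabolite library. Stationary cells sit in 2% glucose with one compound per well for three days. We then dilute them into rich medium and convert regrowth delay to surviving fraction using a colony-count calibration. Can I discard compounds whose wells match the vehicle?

Not yet, because 2% glucose (110 mM) can suppress thousandfold rescue that an equally lethal, smaller dose would allow, whichever instrument counts the survivors.

Run a glucose dilution series in your wells and pick the lowest concentration giving maximal death, confirming by plating that you haven't merely reached the reader's floor. About 10 mM is likely, but evidence across strains is thin. Screen at that concentration and at 110 mM. Compare log10(compound survival / vehicle survival) between them, with confidence intervals, and retain compounds that protect only with less sugar.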